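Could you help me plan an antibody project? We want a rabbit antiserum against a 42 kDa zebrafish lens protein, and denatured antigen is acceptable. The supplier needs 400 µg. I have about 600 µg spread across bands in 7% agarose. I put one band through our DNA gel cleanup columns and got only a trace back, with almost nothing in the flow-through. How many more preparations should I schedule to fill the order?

Fix recovery first, because your remaining bands may nearly suffice. The missing protein is probably stuck on the silica. Add fresh DTT to about 1% before melting each slice, since heating may oxidize protein into aggregates that resist elution. Adding DTT only to the eluent is insufficient.

Dissolve in final concentrations of 5 M NaI and 1 M NaCl, load, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8. Roughly three quarters may come back, but evidence is limited, so measure one band's yield before scheduling more preparations.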